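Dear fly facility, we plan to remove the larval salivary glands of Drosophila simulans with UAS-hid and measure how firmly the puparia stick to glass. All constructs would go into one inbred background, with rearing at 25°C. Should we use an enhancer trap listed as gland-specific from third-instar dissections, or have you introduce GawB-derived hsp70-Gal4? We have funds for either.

Genetic background would be the usual concern, but your single inbred strain settles that. We would look harder at a claim of exclusivity that rests on one stage, because markers often turn up in cells that nobody examined. In immunology, a pair of surface proteins that mostly identifies conventional helper T cells in blood can pick out regulatory-like cells in breast tumours.

Your trap could similarly be active in an embryonic or vital larval tissue, where hid would cost you the animal. In D. melanogaster, the supposed gland drivers AB1, C147, T155 and 34B yield no surviving larvae with hid, probably for that reason.

We suggest the second option. In melanogaster it is active in the glands without heat shock, and the glandless larvae pupariate. That may not carry over to simulans, so first check with nuclear GFP that only glands fluoresce in each instar. Then pilot the hid cross, staying below 30°C and feeding fresh, moist yeast paste. A usable line should give puparia from larvae with no detectable glands. If all die, change the driver.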